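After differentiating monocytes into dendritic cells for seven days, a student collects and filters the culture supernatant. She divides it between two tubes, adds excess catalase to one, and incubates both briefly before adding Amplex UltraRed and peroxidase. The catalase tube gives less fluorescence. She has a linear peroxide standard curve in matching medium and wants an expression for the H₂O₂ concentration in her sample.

The catalase was added after the cells were removed. Cells grown with it for days can apparently increase their oxidant production, but this filtrate cannot adapt, so ordinary subtraction holds.

Let C be the peroxide concentration, k the standard curve's slope, and B the fluorescence from everything else. The untreated tube reads F₁ = B + kC. Excess catalase destroys the peroxide, leaving F₂ = B. Both tubes came from one sample and share B, so C = (F₁ − F₂)/k. She can report this, corrected for any dilution, as supernatant H₂O₂.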